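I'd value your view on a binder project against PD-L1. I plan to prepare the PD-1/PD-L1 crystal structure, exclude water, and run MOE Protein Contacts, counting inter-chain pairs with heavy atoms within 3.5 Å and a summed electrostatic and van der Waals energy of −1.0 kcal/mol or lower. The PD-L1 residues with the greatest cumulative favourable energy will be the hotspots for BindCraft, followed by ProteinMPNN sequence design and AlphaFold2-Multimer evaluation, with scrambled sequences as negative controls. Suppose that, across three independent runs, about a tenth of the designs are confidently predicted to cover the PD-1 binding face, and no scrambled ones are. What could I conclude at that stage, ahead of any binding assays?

Consider what PD-L1 presents to an approaching binder. Its PD-1 binding face is a fairly flat, stable beta sheet. Once PD-1 leaves, water moves in and side chains shift, but the fold persists, and the glycans lie largely away from that face. The surface you design against should therefore still be there on the free protein.

Could MOE's scoring send you to the wrong place? Without water, it may overrate salt bridges, and the 3.5 Å cutoff will miss some hydrophobic contacts, so other software might reorder residues such as Tyr56, Arg113, Met115, Asp122 and Tyr123. To change the outcome, though, it would have to move the target off this face. Every candidate is already a PD-1 contact, and a binder covers many neighbouring residues, so reranking should matter little.

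The designs themselves have not yet had to fold or compete with water. BindCraft optimises against AlphaFold2, making your evaluation partly dependent on the same model, and scrambled sequences will mostly fail because they lose their fold. That limits how far the 10% can be read as a binding rate, while leaving it useful for choosing candidates.

You could conclude that the pipeline reproducibly generates sequence-dependent, confidently predicted binders to the PD-1 face, which are plausible competitors worth making. Actual binding, affinity, specificity and blockade remain unmeasured. I would take a diverse set forward to expression and size-exclusion checks, then SPR or BLI and a PD-1 competition assay.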